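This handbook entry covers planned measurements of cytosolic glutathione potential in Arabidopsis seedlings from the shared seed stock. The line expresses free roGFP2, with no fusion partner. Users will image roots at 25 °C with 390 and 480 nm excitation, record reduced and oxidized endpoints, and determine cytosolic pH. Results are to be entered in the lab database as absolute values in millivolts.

1. Confirm the construct. Absolute values from GRX1-roGFP2 call for its own midpoint, because the purified fusion titrates roughly 10 mV more negative than free roGFP2, a shift not established in cells. This stock carries the free sensor, so the customary −280 mV is adequate.
2. Calculate the degree of oxidation, OxD, from the root endpoints, since raw ratios depend on the microscope.
3. Apply E = −280 + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7), because the potential also depends on pH.
4. Enter the result with the midpoint and pH, without further titration.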